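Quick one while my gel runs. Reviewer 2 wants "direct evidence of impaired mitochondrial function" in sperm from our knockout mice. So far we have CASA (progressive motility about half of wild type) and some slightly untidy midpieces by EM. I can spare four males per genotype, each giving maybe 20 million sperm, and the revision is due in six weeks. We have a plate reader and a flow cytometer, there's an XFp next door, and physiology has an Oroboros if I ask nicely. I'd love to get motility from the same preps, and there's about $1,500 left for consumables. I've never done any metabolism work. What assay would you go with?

I'd use the flow cytometer to measure mitochondrial membrane potential with TMRM. It's easy to learn, fits your budget, and leaves most of each prep for CASA.

- Stain about a million sperm per mL with 25 nM TMRM for 30 minutes at 37°C, and read without washing.
- Gate on live cells using SYTOX Blue, so poor survival can't mimic a mitochondrial defect.
- Subtract the median signal of a matched tube given about 10 µM FCCP.
- Practice on a spare wild type, then run genotypes side by side, treating each male as one replicate.

If the reviewer specifies respiration, or potential looks normal (ATP synthase running backward can sustain it), ask your neighbors to run an XFp stress test. The Oroboros would consume much more of each prep.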